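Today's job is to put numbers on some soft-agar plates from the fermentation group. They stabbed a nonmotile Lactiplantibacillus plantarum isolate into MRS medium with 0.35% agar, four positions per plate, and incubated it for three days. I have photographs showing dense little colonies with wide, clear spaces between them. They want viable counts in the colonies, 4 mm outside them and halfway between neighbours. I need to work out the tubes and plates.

The question for my dilution range is whether cells could have travelled beyond the growth I can see. With swimming Bradyrhizobium they can, and clear soft agar a few millimetres out may contain about 10⁷ CFU/ml, far above what a steep extrapolation suggests. This isolate is nonmotile. Its cells stay near where they were placed and divide there, so I can read the clear spaces in the usual way and expect few or none. The long dilution series belongs to the colonies alone.

1. I will keep the plates level and mark the sampling positions underneath. An uninoculated plate will supply the routine blank.
2. I will collect the midpoints first, then the 4 mm positions and finally the colonies, changing wide-bore tips each time so that I do not drag cells outward.
3. Each 100 µl agar sample will go into 900 µl of sterile diluent. I will vortex for 30 seconds, shake for 10 minutes and vortex once more to disperse the gel.
4. For the clear samples and the blank, I will spread 100 µl of this first suspension directly on MRS plates. Further dilution would only cost sensitivity.
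5. For the colony samples, I will continue in tenfold steps to a total dilution of 10⁻⁸ and plate triplicate 20 µl drops from 10⁻⁴ onward.
6. After two to three days at 30 °C, I will count well-separated colonies. CFU/ml of agar is the count divided by the product of plated millilitres and total dilution, including the first tenfold step.

A single colony on a clear-sample plate would represent 1/(0.1 × 10⁻¹), or 100 CFU/ml, so I will report empty plates as below that limit. The colony values will be averages over the 100 µl removed, which I should say in the report. That covers the request, and I see no reason to add an extended transect or microscopy.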